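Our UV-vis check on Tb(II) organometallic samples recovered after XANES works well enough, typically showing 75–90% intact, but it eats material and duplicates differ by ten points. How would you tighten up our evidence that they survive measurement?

I'd keep the UV-vis, shrink it, and add a matched control and an in-beam check. A ten-point spread could easily come from recovery and dilution, so at present you can't separate handling losses from beam damage.

- Prepare an unexposed twin that shares the batch, holder, journey and extraction. Comparing it with the exposed sample tests the measurement, while comparing it with fresh material tests handling.
- Compare identically smoothed second derivatives of your L3 spectra. Tris(cyclopentadienyl) Tb(III) has a shoulder, seen as an extra minimum 2 to 3 eV below the white line, that vanishes on reduction. Its absence supports predominantly Tb(II), provided the precursor and a 1:1 mixture show it at comparable noise. This is qualitative, and other ligands need validating first.
- Use a sealed 1 mm cell holding about 0.3 mL. Tenfold higher concentration with a tenth of the volume makes trace oxygen and water matter less, and working near an absorbance of 0.5 can save material. Weigh the solvent, keep it cold, and read at a fixed time.
- Normalise the Tb(II) band to total terbium, measured by ICP on the spent solution and digested residue (oxidation products may be insoluble), to remove weighing and recovery errors.
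- At the beamline, compare quick first scans on fresh spots with later ones, watching for that shoulder growing in, and repeat at about a quarter of the flux. This probes the illuminated material, which bulk UV-vis can miss.
- Finally, expose one spent sample to air and rescan it alongside an energy reference. Tb(II) and Tb(III) edges may differ by only about 1 eV, and decomposition products may lack the shoulder, so you need to show that oxidation would be visible.

Once three or so exposed and control pairs agree, reserve UV-vis for one sample per batch.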